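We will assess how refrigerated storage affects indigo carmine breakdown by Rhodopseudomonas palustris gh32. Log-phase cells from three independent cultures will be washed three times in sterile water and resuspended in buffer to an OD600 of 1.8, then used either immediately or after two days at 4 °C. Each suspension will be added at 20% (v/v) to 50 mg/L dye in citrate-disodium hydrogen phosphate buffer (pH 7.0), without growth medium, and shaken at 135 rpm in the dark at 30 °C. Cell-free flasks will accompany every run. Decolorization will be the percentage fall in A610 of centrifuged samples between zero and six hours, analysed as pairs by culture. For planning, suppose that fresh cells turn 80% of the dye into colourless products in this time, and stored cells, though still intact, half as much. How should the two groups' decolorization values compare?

Absorbance at 610 nm follows the amount of blue dye left in solution. Centrifugation removes the cells that would scatter light, and colourless products contribute nothing at this wavelength. Each flask is compared with its own zero-hour sample, so dilution by the suspension cancels out. The cell-free flasks will show any spontaneous fading, which should be slight over six hours in the dark at pH 7.

Dye sticking to the pellet would also count as decolorization, and if substantial it could make the stored cells look more active than they are. However, indigo carmine is a very soluble dye with two negatively charged sulfonate groups, and bacterial surfaces are also negatively charged at neutral pH. The final cell density is only about OD600 0.36, which offers little material for binding, and the stored cells remain intact, so their interiors are not exposed. Both groups also receive the same biomass. Adsorption should therefore be too small to alter the comparison, and the absence of growth medium keeps stored cells from catching up by multiplying.

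The fall in A610 should closely match the fraction of dye converted, giving about 80% decolorization with fresh cells and about 40% with stored cells. We will report the three paired differences and their mean, expected to be about 40 percentage points, meaning that two days at 4 °C halves the amount of dye broken down in six hours.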